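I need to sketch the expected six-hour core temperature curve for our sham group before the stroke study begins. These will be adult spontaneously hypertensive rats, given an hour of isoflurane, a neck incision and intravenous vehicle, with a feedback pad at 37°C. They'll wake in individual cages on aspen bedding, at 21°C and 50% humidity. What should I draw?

A flat line is tempting, but the starting value is one that a machine has been maintaining. Such a value tells me little about what follows when the machine is switched off. If the system's own controls are still weak, it will move towards its surroundings and return only as they recover.

The pad will have been covering for dilated skin vessels and reduced heat production, which probably persist after the isoflurane has gone. In a cool cage that means net heat loss. A flat baseline would lead me to blame any dip in treated rats on the drug.

So even with vehicle I'll draw a fall from 37°C to about 34.5°C at 45 minutes after waking, then a gradual climb over a few hours, with that timing marked as approximate. The group mean should be slightly shallower, because individual troughs won't coincide. I won't add an offsetting fever to the later stroke curves either, since this strain sits at only 37–38°C after occlusion even with warming.

I'll check the sketch with implanted loggers at five-minute intervals, and ask for cages half over 37°C mats for six hours in the study itself.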